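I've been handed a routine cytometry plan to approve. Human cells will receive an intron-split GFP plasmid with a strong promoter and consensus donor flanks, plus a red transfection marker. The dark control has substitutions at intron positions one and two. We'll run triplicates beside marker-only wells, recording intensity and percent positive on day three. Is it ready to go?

I pause whenever a tiny sequence change stands in for total absence, since any surviving function can be magnified by overexpression. A supposedly uncoupled adrenaline receptor, for instance, still drives a sizeable calcium response, probably because abundance and amplification make up for its defect.

For that to trouble us, the donor would have to remain usable enough to push cells over the gate. This does happen when just one of its two bases is changed between consensus flanks, and the intended negative is then substantially green.

But positions one and two are both donor bases, so our control already carries the two hits that switch this reporter off. I expect it to sit near the marker-only wells. I'll approve the constructs as they stand and run the triplicates on the planned schedule.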